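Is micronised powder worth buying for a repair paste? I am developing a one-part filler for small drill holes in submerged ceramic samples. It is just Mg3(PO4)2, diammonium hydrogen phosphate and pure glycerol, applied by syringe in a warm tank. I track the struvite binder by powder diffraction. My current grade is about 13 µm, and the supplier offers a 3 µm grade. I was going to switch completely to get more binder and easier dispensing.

Pure glycerol is the important detail, because it means the tank supplies the water for your binder. A bed of very fine grains seems to admit water poorly, probably through tight pores and an early crust. You could end up with just as much unreacted powder and almost no struvite, having made the monohydrate dittmarite instead. A small hole is no guarantee against this.

Buy only a little, and only if dispensing is a problem. For every 100 g of Mg3(PO4)2, use 75 g of your present grade and 25 g of the micronised one, leaving the salt and glycerol amounts alone. Such a mixture may cut the force by half or more, whereas a complete switch could roughly double it. You will sacrifice some struvite, so use less of the fine grade if you can.

These expectations come from limited work on bone cement. Fill some spare holes with old and blended pastes, compare the steady plunger force, and scan the contents after three days and a week. Make sure your fit includes dittmarite.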